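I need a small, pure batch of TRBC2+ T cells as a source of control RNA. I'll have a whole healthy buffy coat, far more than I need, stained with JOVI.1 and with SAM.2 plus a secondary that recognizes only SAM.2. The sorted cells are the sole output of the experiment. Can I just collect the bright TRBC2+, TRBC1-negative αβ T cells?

Taking the positive gate at face value is the standard approach, and its weakness is that it can miss TRBC2+ cells. Indirect SAM.2 picks up fewer than JX1.1, although experience differs between labs, so people measuring frequencies should validate their dual stain on healthy donors.

You only need purity, though, and have cells to spare. Missed positives go to waste, which lowers yield without contaminating your tube. Keep your antibody, gate live CD3+TCRγδ− singlets, collect the bright TRBC2+, TRBC1-negative population, and run your normal post-sort purity check.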